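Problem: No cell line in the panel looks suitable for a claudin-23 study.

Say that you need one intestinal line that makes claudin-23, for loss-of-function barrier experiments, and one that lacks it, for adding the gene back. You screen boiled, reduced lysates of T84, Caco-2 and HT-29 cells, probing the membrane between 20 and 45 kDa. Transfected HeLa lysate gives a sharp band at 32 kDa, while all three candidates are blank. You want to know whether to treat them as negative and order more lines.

Likely fault: The protein may be on the part of the membrane you did not probe. Endogenous claudin-23 runs at about 130 kDa in boiled, reduced T84 samples, although it runs at 32 kDa in transfected HeLa cells. The reason has not been established. Your control shows that the antibody recognizes claudin-23, but it cannot show where each line's own protein runs. The T84 position may not carry over to other lines or antibodies, so locate the band in each candidate.

Remedy:

1. For each line, prepare separate cultures carrying two independent claudin-23 shRNAs and a non-silencing control.

2. Match their confluence and differentiation, because expression increases as intestinal cells differentiate. For T84, harvest three to four days after confluence.

3. Lyse in RIPA buffer with protease and phosphatase inhibitors. Divide each lysate in two and add LDS sample buffer with 100 mM DTT. Heat one portion at 100 °C for 10 minutes and warm the other to 37 °C.

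4. Load 20 μg per lane, with the two portions on the same gel. Use separation and transfer conditions suited to roughly 15 to 250 kDa.

5. Probe the membrane uncut and image the full length of every lane. This is the essential change from the first screen.

6. Accept the band that falls with both shRNAs, wherever it lies. Immunostaining should fall as well. If the band is high only in boiled portions, suspect aggregation and leave out boiling from then on.

7. If no band falls, use qPCR to check transcript levels and knockdown before rejecting the antibody or the line.

If knockdowns are not yet available, list every candidate band as unconfirmed, with 130 kDa as the leading candidate in boiled T84 lysate.

Decision: Hold the order and rescreen the lines you have. Choose one with a clear knockdown-sensitive band for the barrier experiments, recording the apparent mass and preparation. For adding the gene back, look for a line with neither such a band anywhere in the lane nor appreciable transcript.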